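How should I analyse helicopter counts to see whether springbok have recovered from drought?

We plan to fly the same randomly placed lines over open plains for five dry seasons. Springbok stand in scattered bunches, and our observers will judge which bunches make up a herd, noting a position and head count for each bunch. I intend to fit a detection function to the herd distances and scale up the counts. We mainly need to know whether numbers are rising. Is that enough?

Your observers decide where one herd ends and the next begins, so the number of herds can fall with distance without any fall in animals recorded. In aerial surveys of juvenile southern bluefin tuna, sightings become fewer and larger away from the line while total schools and biomass stay roughly level, probably because spotters split nearby clusters and lump distant ones. If your herds thinned out through grouping alone, a fitted detection probability of 0.8 would add 25% to a count that needed no such correction.

Find out whether springbok counts behave this way before fitting anything.

1. Assign each bunch to an equal-width distance band using its own position. Plot total bunches and total animals per band, alongside the number of herds and bunches per herd.
2. Bootstrap whole transects for intervals. Let the totals decide, since redrawing herd boundaries cannot create or remove a springbok.
3. If herds decline but the intervals rule out an important drop in the totals, try a strip transect over the level range. Calculate animals counted divided by 2wL, where w is the distance covered on each side and L is the length flown. This gives a serviceable index, though it need not be more accurate than distance sampling.
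4. Keep one boundary rule, such as counting a whole herd whenever any of its bunches is inside. That admits some animals from outside, so check that their share stays similar between years.
5. Repeat the calculation at half the width and confirm that the trend is similar.
6. Report a relative index, because level totals do not reveal what fraction of the springbok you saw.

If the totals do decline, narrow the strip or model detection. If they hold level while herds thin out, start your assessment of recovery with the strip index.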